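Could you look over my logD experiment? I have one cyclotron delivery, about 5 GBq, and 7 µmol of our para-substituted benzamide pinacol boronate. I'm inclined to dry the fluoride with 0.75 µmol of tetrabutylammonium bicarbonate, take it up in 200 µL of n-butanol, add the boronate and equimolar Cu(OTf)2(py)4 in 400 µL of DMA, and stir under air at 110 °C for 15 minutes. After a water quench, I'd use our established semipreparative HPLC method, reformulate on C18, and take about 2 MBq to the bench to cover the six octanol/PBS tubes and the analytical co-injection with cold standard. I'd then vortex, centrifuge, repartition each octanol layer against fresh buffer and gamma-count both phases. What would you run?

Your labeling conditions look well matched to the substrate. Too much base is a common way to spoil copper-mediated fluorination, but 0.75 µmol of bicarbonate against 7 µmol of copper is a light load, and DMA with n-butanol under air at 110 °C is a sensible choice. I can't predict your yield, but you need very little. Even a 1% decay-corrected recovery after two hours would leave over 20 MBq, ten times your requirement, so optimization would buy you nothing.

The likeliest side reactions are protodeboronation and oxidation to the phenol, and the protodeboronated benzamide could run close to your product. That would matter in a binding assay or a UV-based measurement. Here it is invisible to the gamma counter and should be far too dilute to alter partitioning. Nor should it confuse identification, since you are matching the radioactive peak to the cold standard.

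The more relevant risk is that counts in the buffer come from something other than dissolved tracer, making the compound look less lipophilic than it is. Free fluoride would do that, but HPLC and C18 reformulation should remove nearly all of it, and your first partition washes out the remainder before the second. Octanol droplets would have a similar effect, though centrifugation limits them and carryover would probably show as scatter among six tubes. The small amount of reformulation ethanol is also largely lost to the first buffer. Counter dead time could flatten the ratio, since each tube may hold around 300 kBq, but the counter should report that, and an overrange sample can simply be read after it has decayed.

I would run it as you have written it and calculate logD from the repartitioned phases, using the usual background- and decay-corrected counts per unit volume.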